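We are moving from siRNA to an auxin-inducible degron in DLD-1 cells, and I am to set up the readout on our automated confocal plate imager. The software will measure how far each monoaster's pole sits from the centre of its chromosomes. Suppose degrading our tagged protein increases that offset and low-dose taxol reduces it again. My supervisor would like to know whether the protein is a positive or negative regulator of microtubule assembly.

A quicker depletion and a numerical offset still leave me measuring monoaster asymmetry. My instinct would be to say "negative regulator", but knockdown of DRG1, a positive one, causes taxol-rescued asymmetry in HeLa cells. Better precision cannot separate two roles that can give the same shape. I will describe an offset as evidence of involvement in spindle dynamics.

That example comes from another cell line, and outcomes are not the same in every lab, so I need a check in our degron cells. I will image EB3 comets in mitosis, with and without auxin, side by side. Unless degradation makes them faster, I will not describe the offset as accelerated plus-end growth.

Answering my supervisor takes separate work. I need purified protein for tubulin polymerisation, including a condition where controls assemble so that inhibition is visible, and for a cold-stability pelleting test. I also need prometaphase spindle volumes after an hour on ice, from time zero through rewarming. I will request the protein now and let agreement between these assays decide the answer.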